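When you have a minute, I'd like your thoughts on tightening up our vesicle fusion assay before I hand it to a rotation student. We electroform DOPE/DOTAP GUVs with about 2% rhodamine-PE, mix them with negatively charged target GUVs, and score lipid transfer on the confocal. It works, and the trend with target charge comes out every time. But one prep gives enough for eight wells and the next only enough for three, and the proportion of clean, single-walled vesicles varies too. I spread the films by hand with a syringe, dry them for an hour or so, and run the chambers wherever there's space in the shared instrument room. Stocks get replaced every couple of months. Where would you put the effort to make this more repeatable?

I'd put the effort into film preparation and swelling temperature. The assay itself sounds fine, but hand-spread films vary in thickness, and a changing spot in the instrument room could plausibly change your yield too.

1. Standardize the film, for example 10 µL at 1 mg/mL over a marked 2 cm square, followed by two hours under vacuum. Fix the spacer, voltage and duration too. If yield still varies at constant temperature, try spin coating.
2. Give the chambers a fixed, logged temperature. At around 5 mol%, headgroup dyes can make DOPE/DOTAP bilayers connect at room temperature, which hinders swelling. Your 2% may not need cooling, so compare about 3 °C with 22 °C on three days, using one lipid mix and identical settings, and equilibrating chambers and sucrose before filling. If cold helps, adopt it for swelling and image at room temperature as usual.
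3. Store premixed, single-use aliquots in glass under argon at −20 °C, which limits oxidation and concentration drift.
4. Count clean GUVs in a fixed volume and load equal numbers per well at a fixed donor-to-target ratio. Match osmolarities and use the vesicles that day.
5. Fix the mixing time, imaging settings and selection rules, with neutral and strongly charged targets in every run. Membranes uniformly about twice as bright as their neighbors before mixing are probably double-walled, but bright patches alone can be fluid domains.

Until the yield settles, run two chambers and pool them. Give the student example images of acceptable vesicles, and have them do one prep alongside you.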